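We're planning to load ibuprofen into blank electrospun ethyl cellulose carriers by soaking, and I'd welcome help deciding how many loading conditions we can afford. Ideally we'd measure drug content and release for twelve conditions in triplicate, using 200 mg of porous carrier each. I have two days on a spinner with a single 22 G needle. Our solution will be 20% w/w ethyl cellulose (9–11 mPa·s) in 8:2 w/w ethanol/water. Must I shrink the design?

Budgeting around the standard 1 mL/h would force you to cut conditions, and would give you solid, beaded carriers besides. Your 7.2 g amounts to about two ten-minute collections at 150 mL/h, where this mixture spins without interruption. That setting is easily overlooked because clogging and a stop-start jet can appear at 10–30 mL/h.

On the first morning, direct the needle down at a collector 20 cm away in a fume hood. Use 15 kV, about 25 °C and 40% humidity. Spin ten-minute samples at 1, 30 and 150 mL/h, pressing on past a disappointing second sample and confirming that the pump doesn't stall. Dry them for weighing and microscopy.

The fast-spun carriers will be porous, thicker and somewhat weaker, with no improvement in diameter uniformity. Drug loading and release still need measuring, so make every carrier at one setting.

If the fibers come out wet or stuck together, recheck the solution and try 100 mL/h, cutting the design only if you must return to slow feeding. If the jet stays steady and roughly 80% of the polymer arrives as separate, bead-free fibers, repeat the short runs and keep all twelve conditions.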